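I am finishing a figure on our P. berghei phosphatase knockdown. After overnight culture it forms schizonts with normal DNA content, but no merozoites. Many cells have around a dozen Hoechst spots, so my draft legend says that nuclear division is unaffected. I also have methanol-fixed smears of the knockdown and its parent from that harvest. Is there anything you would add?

Stain those smears with Giemsa and count nuclear bodies before keeping that legend. Your spots could be segregated chromosome sets sharing undivided nuclei, so a dozen might represent only six nuclei.

Score 100 schizonts per line and stain. Plot the fraction exceeding ten separately for "Giemsa nuclei" and "Hoechst foci", each against the parent. If the knockdown often exceeds ten foci but rarely ten nuclei, write "consistent with failed final nuclear division". Support for this reading is limited, and Giemsa can merge adjacent nuclei, so a firm claim either way needs envelope imaging.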